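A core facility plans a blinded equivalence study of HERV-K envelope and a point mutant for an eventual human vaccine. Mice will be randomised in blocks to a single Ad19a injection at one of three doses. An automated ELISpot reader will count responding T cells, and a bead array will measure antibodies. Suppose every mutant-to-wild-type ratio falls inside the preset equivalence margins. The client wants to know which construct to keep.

**1. Would equivalence justify discarding the mutant?**

No. In mice, a HERV-K envelope mutant that ties with wild type across Ad19a doses can induce stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein. Blinding and precise instruments make the adenoviral result more trustworthy, but every arm still shares one delivery format. One possible explanation is that each transduced cell makes so much antigen that the mutation stops mattering. Others are the vector's innate stimulation, a dose ceiling and the absence of a boost. Changing format is useful under all four.

**2. What more should be done with the existing vectors?**

Check for a ceiling by diluting them until wild-type responses clearly fall. If the constructs separate, rank them at that dose. Otherwise, move to mRNA.

Because the vaccine is for people, also transduce donor-matched human monocyte-derived dendritic cells, starting at a multiplicity of infection of 50 and including empty vector. Measure surface antigen and viability at 48 hours. Vectors that tie in mice can differ in these cells, although this assay does not measure an immune response.

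**3. Which experiment should precede any decision to discard?**

Compare both antigens in a second format, with about ten mice each. For mRNA, prime and boost intramuscularly with 1.5 µg in lipid nanoparticles, dividing 100 µL between the hind legs. Measure IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide, and antibodies by ELISA. Expect lower responses than with adenovirus, and calculate ratios within the format.

For protein, inject 5 µg of each transmembrane ectodomain subcutaneously in 100 µL of 1:1 AddaVax:PBS, then test serum at 1:50 on cells expressing wild-type envelope.

As this client cares about T cells as well as antibodies, the facility should advise keeping both constructs and book the mRNA comparison.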